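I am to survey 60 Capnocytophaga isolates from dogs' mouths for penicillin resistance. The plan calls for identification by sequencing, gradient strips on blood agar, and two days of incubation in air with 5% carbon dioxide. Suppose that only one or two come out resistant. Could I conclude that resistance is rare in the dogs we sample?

Misidentification is the obvious worry with oral flora, but sequencing takes care of that.

My conclusion would really be a statement about 58 or 59 negatives, none checked by a reference method. If a test leans low, its negatives conceal positives, and no confidence interval allows for them. I might be calling resistance rare when I had simply failed to detect it.

In anaerobically grown Capnocytophaga and fastidious anaerobes, penicillin strips can miss something like half of the resistance that agar dilution finds. Nobody knows why, so I can't tell whether growth in carbon dioxide escapes the problem. I should suspect an underestimate and test for it.

I'll retest all the susceptible isolates by reference dilution, using doubling concentrations, control strains and the same breakpoint, and report that rate. If the strips are sound, hardly any should change category. Until then, I can only write that resistance was seldom detected by strip and may be substantially more frequent.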